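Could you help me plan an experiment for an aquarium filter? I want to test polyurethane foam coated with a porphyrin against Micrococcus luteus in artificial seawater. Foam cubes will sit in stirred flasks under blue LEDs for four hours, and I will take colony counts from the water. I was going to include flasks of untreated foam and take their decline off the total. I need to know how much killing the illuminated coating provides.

Add flasks of coated foam kept in darkness, as these tell you what your actual material does without light. Untreated foam can stand in for them only if the two lose cells equally.

That assumption fails for E. coli in buffer with roughened acrylic. Around half the count disappears from the liquid in a couple of unlit hours with the bare plastic, but very little does once it is coated with ZnF16Pc. Taking off the bare decline then makes the treatment look weaker than it is. With foam in seawater, I wouldn't bet on the size or even the sign of the gap.

Set up twelve flasks, with three lit and three dark for each foam. Plate at zero and four hours, and express each decline as log10(start/end). Calculate lit minus dark for the coated foam. Do likewise for the untreated foam to find what blue light does unaided, and remove that amount from the coating's credit.

If the foams disagree in darkness, show the untreated decline separately and base your figure on the dark coated flasks.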